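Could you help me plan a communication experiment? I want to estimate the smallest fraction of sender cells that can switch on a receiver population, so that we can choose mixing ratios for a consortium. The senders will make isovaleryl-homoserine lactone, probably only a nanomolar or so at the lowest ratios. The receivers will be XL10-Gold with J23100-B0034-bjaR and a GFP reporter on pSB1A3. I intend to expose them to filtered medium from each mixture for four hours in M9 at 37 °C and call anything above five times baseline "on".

The B0034 in front of bjaR stands out, especially with J23100 on a high-copy vector. That much BjaR drives GFP with no signal present, and full induction reaches only three to four times baseline. Your receivers would miss your cutoff however many senders you used.

Rebuild them with B0033 at bjaR, the same ATG and the same reporter. Although you are making less activator, you will get around four times the induced fluorescence, along with a baseline some ten times lower.

That change also pushes the EC50 up about fourfold, which matters when you are looking for the fewest senders. Include S107R in BjaR, therefore. It pulls the EC50 down about sixfold, into the subnanomolar range, and the improved contrast stays.

Confirm the response with zero, 1 nM and saturating synthetic inducer, normalizing to optical density and including the old receiver, a bjaR knockout and reporter-free cells. Then run your sender series against a sender-free control. The threshold will belong to this particular receiver, so build the consortium with the same B0033 S107R strain.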